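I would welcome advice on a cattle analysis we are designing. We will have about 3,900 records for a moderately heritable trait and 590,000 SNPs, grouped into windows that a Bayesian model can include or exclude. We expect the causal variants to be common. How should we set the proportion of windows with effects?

Start with traits simulated on your own genotypes and record count, so that the proportion is known. At your marker-to-record ratio, a common-variance model selects practically every window in such cattle simulations, likely through chasing noise. With individual window variances, the estimate hardly moves, even after thinning.

Run the common-variance model from 0.04 and 0.4 on both 590,000 and 50,000 evenly spaced SNPs. Where the larger panel recovers the proportion, estimate directly. Where only the smaller does, two stages could serve: estimate on the smaller, then lock that value in for the larger. Try that route first.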